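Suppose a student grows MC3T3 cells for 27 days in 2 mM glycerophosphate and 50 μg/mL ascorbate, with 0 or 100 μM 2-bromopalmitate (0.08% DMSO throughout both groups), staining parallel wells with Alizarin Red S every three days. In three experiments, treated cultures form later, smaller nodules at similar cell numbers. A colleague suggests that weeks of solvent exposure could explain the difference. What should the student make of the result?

Let's follow a cell through those 27 days. It sits in 0.08% DMSO, roughly 11 mM, which crosses its membrane within minutes. At each feed it briefly cools, then receives fresh ascorbate, phosphate source and solvent. It multiplies, lays down collagen and eventually mineralizes that matrix. Since we stain parallel wells, it remains undisturbed by the assay until the day we fix it.

Could it respond to the solvent? It could, since DMSO can influence osteoblast differentiation. But when we move to a control well, we find a cell experiencing the same dose for the same time. Any shift caused by DMSO alone occurs in both. To explain the gap, the solvent would have to act very differently in the presence of the drug, and at this low concentration we have little reason to expect that.

What our treated cell alone encounters is 2-bromopalmitate, renewed at each feed. Might it simply be too sick to build a nodule? At 100 μM that is a fair question, but we would expect weeks of substantial toxicity to leave fewer cells. Their numbers are similar, and they do eventually mineralize, so cell loss is a poor explanation.

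We should therefore accept that 2-bromopalmitate delays mineralization and reduces nodule size under these conditions. The matched vehicle control already answers the colleague's objection. Because the compound also affects lipid metabolism, attributing the effect specifically to protein palmitoylation would take further evidence, but the treatment effect stands.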